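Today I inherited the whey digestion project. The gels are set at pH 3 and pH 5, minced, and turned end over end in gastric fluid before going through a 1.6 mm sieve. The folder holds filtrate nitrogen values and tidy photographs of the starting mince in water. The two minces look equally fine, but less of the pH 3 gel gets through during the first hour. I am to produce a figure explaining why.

Pictures like these come from separating undigested mince in water, so they show only fragments. Sticky pH 3 fragments can stay clumped while tumbling, and the sieve would meet something much larger.

I need fresh digests, poured gently into dishes and photographed immediately without dilution. I will outline pieces that move together on tilting as one object, take d = 2√(area/π), and plot the area share above 1.6 mm against passage. Then I will disperse and rephotograph them. Clumping remains a hypothesis until I see whether those objects fall apart.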